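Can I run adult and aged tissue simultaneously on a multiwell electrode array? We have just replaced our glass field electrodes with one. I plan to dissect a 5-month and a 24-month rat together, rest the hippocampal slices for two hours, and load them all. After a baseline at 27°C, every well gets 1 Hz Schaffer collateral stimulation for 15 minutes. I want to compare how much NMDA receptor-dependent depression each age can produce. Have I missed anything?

Simultaneous recording is fine, but move it later. The array does not change the tissue's timetable: this depression develops over hours after cutting, more slowly in old animals. Before three hours you may see almost none. Around four hours, aged slices may show half the adult amount or less, yet by six they can be close. Identical timing and quiet baselines cannot protect you from that.

Write down each rat's dissection time. Keep the slices in carbogenated solution at 28–30°C, with 2.5 mM calcium and 1.5 mM magnesium, for at least five hours. Allow ten minutes of settling and ten of baseline, then stimulate 5–7 hours after dissection. Divide the mean EPSP slope 30–40 minutes after stimulation by baseline, subtract that from one, and multiply by 100.

These hours come from a single laboratory, so verify them on your array. Stagger fresh slices across the day, graph depression against elapsed time for each age, and use a stretch where both curves are flat. Nest electrodes within slices and slices within rats, and confirm that 80 µM D-APV blocks the effect.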